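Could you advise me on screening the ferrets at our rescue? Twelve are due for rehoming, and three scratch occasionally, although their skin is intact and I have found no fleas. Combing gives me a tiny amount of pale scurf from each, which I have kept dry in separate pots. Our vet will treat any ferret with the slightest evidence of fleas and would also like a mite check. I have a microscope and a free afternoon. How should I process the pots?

The usual approach is to put everything under a coverslip in liquid paraffin, but one or two crumbs of flea dirt are easily lost among scurf. On wet paper, their blood spreads into a much larger mark. In dogs, a slide alone can miss close to half the positives that the two methods find together.

Remove hair and bloody crusts, and divide each sample before adding liquid. Scatter half on white blotting paper, add three drops of water and let it dry for ten minutes. Meanwhile, mount the rest in paraffin and search the whole coverslip in rows at ×40 total magnification, with the condenser lowered. Look for dark red commas or rounded grains, mites and eggs. Then tap the paper from behind and inspect it for reddish halos.

One halo or one characteristic particle makes that ferret positive. If only the paper reacts, recheck the skin for bleeding. Collect more if mites remain suspected despite a negative slide. Paper's advantage is uncertain in ferrets, so log both results to see what each contributes.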